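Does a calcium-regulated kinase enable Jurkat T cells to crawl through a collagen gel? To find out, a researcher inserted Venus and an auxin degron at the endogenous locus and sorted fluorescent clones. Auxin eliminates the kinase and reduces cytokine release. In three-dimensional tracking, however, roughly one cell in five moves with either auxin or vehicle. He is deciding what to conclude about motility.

Suppose a cell crawls whenever its kinase activity exceeds a threshold, and otherwise crawls with a low background probability b. If a share q of cells exceeds the threshold, the moving fraction is b + q(1 − b). Depletion sets q to zero, so the drop from vehicle is q(1 − b). Should the Venus fusion already hold nearly every cell below threshold, that drop disappears however important the kinase is. Cytokine release could still respond because its threshold is lower.

He should therefore track the untagged parent alongside, with both treatments, in the same gel assay over at least three biological replicates. If the fusion matches the parent, it can stay. If it moves far less, the negative result is uninformative.

The remedy, and the better starting design, is a minimal degron with only a linker and HA. He can sort on transient fluorescent Cas9, genotype clones and verify depletion by HA immunoblot. Since the case against bulky tags rests on sparse evidence, the replacement must pass the same parental check.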